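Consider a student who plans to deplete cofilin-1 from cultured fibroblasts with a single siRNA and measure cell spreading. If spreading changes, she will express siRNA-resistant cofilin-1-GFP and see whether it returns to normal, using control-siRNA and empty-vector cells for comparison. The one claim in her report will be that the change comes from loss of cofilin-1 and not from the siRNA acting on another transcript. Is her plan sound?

Rescue of a protein's own knockdown shows that a construct is sufficient for one job at one dose. Whether that is enough depends on the claim being made.

It falls short when an investigator goes on to put the fusion into cells lacking a paralog and treats failure there as proof that the native protein cannot substitute. A small actin-binding protein with a bulky fluorescent tag can pass the first test and fail the second, even though its untagged form substitutes. Such a claim calls for an untagged construct.

This student, however, is asking only whether her phenotype is on-target. The job that her fusion must perform is the very one she measures, and no conclusion rests on its failure to replace another protein. A successful rescue with the fusion answers her question.

She should proceed as planned, confirming depletion and fusion expression by immunoblot and scoring all groups at the same time after plating. If the fusion restores spreading and empty vector does not, she should attribute the phenotype to cofilin-1 loss.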